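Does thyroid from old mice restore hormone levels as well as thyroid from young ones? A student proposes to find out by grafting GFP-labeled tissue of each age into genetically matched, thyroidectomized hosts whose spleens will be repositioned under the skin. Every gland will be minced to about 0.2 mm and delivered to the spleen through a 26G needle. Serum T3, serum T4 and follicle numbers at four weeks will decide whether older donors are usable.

**Why might this design fail to reveal an effect of age?**

Both groups could end up without grafts. In the mouse spleen, such finely minced thyroid injected through a narrow needle is lost within a month, whereas 0.5–0.7 mm pieces from wider needles persist. The loss could stem from the size or from the delivery. Two sets of hypothyroid hosts would tell the student nothing about donor age.

**What protocol would give a useful comparison?**

Treat both ages identically, as follows.

1. Reposition the spleen one week early, leaving its blood vessels connected.
2. Dice the glands to 0.7 mm. This is about all the spleen's thickness allows, although 0.5 mm may do just as well.
3. Mix 1.5 mg per host with 75–100 µL of 0.75% hyaluronic acid. Like the repositioning, this is a practical choice with no proven effect on survival.
4. Deliver it through a 20G needle and look for bleeding. Should that occur, first try 0.5 mm pieces and a 23G needle in both groups.
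5. Measure hormones at four weeks, when working grafts should have normalized them. Earlier sampling risks catching the initial dip in follicle numbers, which then grow until roughly week eight.
6. Confirm the hormones' origin by their decline after splenectomy. Tally intact follicles every 50–75 µm through serial sections, noting any necrosis.

**What else belongs in the setup?**

A local check is needed, as outcomes are not the same in every lab. Using young donors and a single 20G needle, inject equal masses of 0.2 and 0.7 mm tissue. Inspect some hosts on day one and the rest at four weeks. Immediate absence suggests a delivery or retention fault, delayed loss of only the fine tissue suggests size, and high counts in both mean that either size will serve with that needle. The student should adopt 0.7 mm pieces and a 20G needle as the default for both ages.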